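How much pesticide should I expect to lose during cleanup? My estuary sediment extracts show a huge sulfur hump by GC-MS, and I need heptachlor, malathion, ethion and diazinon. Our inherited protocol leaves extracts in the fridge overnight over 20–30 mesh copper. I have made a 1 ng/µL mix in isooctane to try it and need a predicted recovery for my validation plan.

Such humps arise because sulfur from oxygen-poor mud dissolves along with your pesticides. Copper removes it, and you should predict roughly 85–90% recovery for all four. EPA 3660B would suggest heavy losses, but it describes fine powder, whereas yours is coarse.

Activate yours with concentrated hydrochloric acid, then triple-rinse successively with ultrapure water, methanol and dichloromethane. Add half-teaspoons until discoloration stops, chill overnight, and top up if needed.

Support for this estimate is narrow and covers only solvent, so compare treated with untreated mix in triplicate, then repeat in spiked sediment extract.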